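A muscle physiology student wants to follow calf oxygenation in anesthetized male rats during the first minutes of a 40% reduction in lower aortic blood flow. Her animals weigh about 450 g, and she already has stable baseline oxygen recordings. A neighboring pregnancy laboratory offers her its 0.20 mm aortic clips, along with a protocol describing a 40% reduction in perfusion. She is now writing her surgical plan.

The reduction a clip produces is specific to the vessel, the quantity measured and the time since placement.

Question 1. Will the borrowed clips deliver her target?

That is very unlikely. In pregnant rats, gaps of 0.20–0.23 mm initially leave only around a sixth of distal aortic flow, or less. A figure describing perfusion pressure, or tissue flow after days of probable compensation, does not describe those first minutes.

Question 2. Which gap should she try first?

She can begin near 0.43 mm, with 0.38 and 0.48 mm available. This is the starting point for an acute 35–40% reduction in dams. It comes from older calibration and may not transfer to her larger males, so she must test it.

Question 3. How does she test it?

She fits pilot males with a transit-time probe on the infrarenal aorta, downstream of the clip site and above the bifurcation. Under constant anesthesia, she records for ten minutes before clipping and five after. The percentage lost is 100 × (1 − clipped flow / baseline flow). She opens the gap if too much is lost and closes it if too little is, using small steps because the relationship is nonlinear.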